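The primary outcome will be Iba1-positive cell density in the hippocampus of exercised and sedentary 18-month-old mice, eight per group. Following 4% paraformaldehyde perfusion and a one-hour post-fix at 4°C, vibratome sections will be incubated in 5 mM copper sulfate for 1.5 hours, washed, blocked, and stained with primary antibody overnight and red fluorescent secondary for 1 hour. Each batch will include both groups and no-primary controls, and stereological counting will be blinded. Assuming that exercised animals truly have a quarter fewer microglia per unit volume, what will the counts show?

Let's follow the order of the steps, because copper sulfate can dim wanted fluorescence as well as lipofuscin. Here the copper goes on first and is washed out before either antibody arrives. Our red signal comes from the secondary, so it never meets the 5 mM bath, and we aren't relying on a fluorescent protein already in the tissue.

Could copper spoil the Iba1 epitope instead? To change a count, it would have to make whole cell bodies undetectable. Iba1 is abundant and stains robustly in lightly fixed tissue, so modest dimming should leave the cells countable. With both groups in every batch, a similar small proportional loss would also preserve their ratio.

We should also consider leftover lipofuscin, which is plentiful at 18 months and shows in the red channel. Copper should reduce it substantially, and what remains is granular, whereas we are counting filled cell bodies with processes. It would have to masquerade as many whole cells to erase a 25% difference, and the no-primary sections would make that obvious.

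We should therefore expect the counts to track the real difference, with exercised mice showing about 75% of the sedentary Iba1-positive density, give or take sampling variation. For illustration, 8,000 cells per cubic millimetre in sedentary animals would correspond to about 6,000 in exercised ones. The staining plan can stand as written.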